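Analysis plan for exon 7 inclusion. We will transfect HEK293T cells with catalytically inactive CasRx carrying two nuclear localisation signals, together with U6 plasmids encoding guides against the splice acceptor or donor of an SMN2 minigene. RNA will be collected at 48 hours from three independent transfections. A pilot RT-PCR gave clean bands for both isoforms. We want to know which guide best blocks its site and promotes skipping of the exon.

A hasty report might wrongly blame weak blocking on the guide promoter. U6 guides stay mostly nuclear, which limits Cas13 when it must cover a start codon or miRNA site in the cytoplasm. Such work calls for capped, exported guides from a U1 cassette. Splicing, however, happens in the nucleus, where our protein and guides will both be. We will therefore keep U6 and nuclear CasRx. For each transfection, we will divide skipped product by total product, subtract the fraction obtained with a non-targeting guide, and rank guides by their mean difference.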